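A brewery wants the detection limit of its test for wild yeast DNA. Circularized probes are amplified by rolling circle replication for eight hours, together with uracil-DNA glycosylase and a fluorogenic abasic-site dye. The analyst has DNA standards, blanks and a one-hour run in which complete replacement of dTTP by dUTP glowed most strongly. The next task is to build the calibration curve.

Reselect the dUTP fraction at eight hours before calibrating.

1. How is that done? Run 0, 0.5, 1, 2, 10 and 100% dUTP with dUTP plus dTTP unchanged, subtract the zero, and compare eight-hour signals.

2. Why not keep the one-hour winner? Rich mixtures lead for only about 100 minutes, and those under roughly 2% eventually outshine them. These estimates have limited support, so verify them with this probe.

3. How does this affect the detection limit? A dimmer mixture flattens the calibration, raising the limit if blank noise is similar. Run standards and blanks in the eight-hour winner.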